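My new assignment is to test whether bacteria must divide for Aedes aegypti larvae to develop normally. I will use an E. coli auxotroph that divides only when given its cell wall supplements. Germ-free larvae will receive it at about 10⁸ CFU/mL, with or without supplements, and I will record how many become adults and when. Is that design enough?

Heavy dosing would worry me with β-oxidation knockouts, which multiply normally and show their defect only from a low start. My unsupplemented strain cannot divide, though, and that defect is plain even at 10⁸ CFU/mL: only about half the larvae reach adulthood, and they are late. Diluting it would just leave them with very few bacteria.

I'll include wild type with and without supplements, keep axenic controls, and plate water on supplemented agar to follow bacterial numbers. I'm going ahead at the planned dose.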